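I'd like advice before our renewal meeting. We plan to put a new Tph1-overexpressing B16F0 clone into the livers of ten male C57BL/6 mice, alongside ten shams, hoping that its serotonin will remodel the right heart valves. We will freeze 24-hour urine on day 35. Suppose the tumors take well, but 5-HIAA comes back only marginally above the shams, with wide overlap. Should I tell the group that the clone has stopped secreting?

That result would not justify saying so. With tumors like yours, the right heart valves can roughly double in volume and urinary serotonin can rise while 5-HIAA hardly shifts, for reasons that remain unclear. Not every lab gets the same result, so plan to find out which marker works for your clone.

Have serotonin and creatinine measured along with 5-HIAA in the day-35 urine. Work out log(serotonin/creatinine) per mouse and compare the implanted group with the concurrent shams. This matters most, and it leaves the hearts available for imaging.

Ask the analyst to demonstrate quantification in spiked urine, because serotonin may be barely detectable. If you can, add mice carrying a matched burden of unmodified B16F0. Should their serotonin rise too, consider the signal nonspecific and have the peak checked by LC-MS/MS.

If serotonin alone separates your groups, present it as the main readout with 5-HIAA beside it. If neither marker rises, hold off on rejecting the clone until you have measured serotonin in its culture supernatant and in right ventricular blood.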